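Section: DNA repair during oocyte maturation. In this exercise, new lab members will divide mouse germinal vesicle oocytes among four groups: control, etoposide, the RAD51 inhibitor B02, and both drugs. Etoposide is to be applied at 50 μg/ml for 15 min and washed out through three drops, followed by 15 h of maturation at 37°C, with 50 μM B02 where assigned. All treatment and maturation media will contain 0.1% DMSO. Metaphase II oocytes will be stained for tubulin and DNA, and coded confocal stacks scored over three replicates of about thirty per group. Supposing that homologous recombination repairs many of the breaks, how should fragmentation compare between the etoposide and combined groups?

Etoposide traps topoisomerase II on DNA and produces double-strand breaks. After washout, the oocytes have 15 h in which to repair them while maturing. Homologous recombination needs RAD51 for strand invasion, so B02 should leave more breaks unrepaired, and these can appear as separate chromosome pieces at metaphase II.

Could the solvent contribute? DMSO can disturb the oocyte cytoskeleton at concentrations of a few percent, but 0.1% is far lower and is routinely tolerated during maturation. All four groups also receive the same amount, so it cannot account for a difference between them.

Untreated controls should show little fragmentation, and B02 alone should stay near that level because there are few breaks to repair. Score the fraction of metaphase II oocytes with fragments in each replicate, and record how many reach that stage, since heavily damaged oocytes may arrest earlier. Fragmentation should be higher in the combined group than with etoposide alone, by more than any small effect of B02 by itself.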